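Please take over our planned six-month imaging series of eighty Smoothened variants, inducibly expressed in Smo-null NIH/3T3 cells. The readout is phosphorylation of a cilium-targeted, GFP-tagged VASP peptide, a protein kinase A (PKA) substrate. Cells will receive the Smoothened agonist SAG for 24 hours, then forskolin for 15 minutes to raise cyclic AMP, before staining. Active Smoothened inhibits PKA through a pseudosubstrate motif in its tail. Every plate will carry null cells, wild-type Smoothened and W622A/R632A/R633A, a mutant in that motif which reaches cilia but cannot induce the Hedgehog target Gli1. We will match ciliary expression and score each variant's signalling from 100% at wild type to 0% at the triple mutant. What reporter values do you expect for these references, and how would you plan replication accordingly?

Every score will be divided by the gap between wild type and the triple mutant, so let's trace what creates that gap. Staining reflects the balance of PKA and phosphatase activity on a ciliary peptide after forskolin. Gli1 induction requires sustained protection of Gli proteins from PKA. A mutant could fail at that job and still lower peptide phosphorylation.

Null cells should stain strongly, and wild type with SAG should be lower. Placing the mutant alongside the nulls assumes that the pseudosubstrate motif is Smoothened's only way of affecting this reporter. From background knowledge, it has others. Active Smoothened can couple to inhibitory G proteins, and it promotes ciliary exit of GPR161, a receptor that drives cyclic AMP production and helps anchor PKA. The three substitutions need not disable either route, and twenty-four hours allows ample time for that remodelling.

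Would forskolin bypass those routes and isolate the motif? Not reliably, because forskolin-stimulated cyclase remains sensitive to G proteins, and departed PKA cannot respond locally. A strong dose might instead overwhelm wild-type inhibition, but that would also shrink the gap. Could poor trafficking make the mutant behave as a null? It reaches cilia and you are matching expression, so that explanation drops out. Its failure to induce Gli1 cannot settle the matter, since that is a different measurement.

My prediction is therefore high phosphorylation in null cells, low in wild type, and low in the triple mutant too, possibly indistinguishable from wild type. I think this more likely than a clean separation, though labs have had conflicting results on whether mutants like this still lower ciliary PKA activity, and I can't supply trustworthy absolute values. Dividing by such a small difference would magnify noise, and rescaling to the nulls could label transcriptionally dead variants as functional.

Before assigning replicates to eighty variants, I would run just the three references, with and without SAG, on three independent days, treating days as the replicates. If a clear gap appears, its variability sets the series size. If the mutant tracks wild type, I would score the variants by Gli1 induction instead.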